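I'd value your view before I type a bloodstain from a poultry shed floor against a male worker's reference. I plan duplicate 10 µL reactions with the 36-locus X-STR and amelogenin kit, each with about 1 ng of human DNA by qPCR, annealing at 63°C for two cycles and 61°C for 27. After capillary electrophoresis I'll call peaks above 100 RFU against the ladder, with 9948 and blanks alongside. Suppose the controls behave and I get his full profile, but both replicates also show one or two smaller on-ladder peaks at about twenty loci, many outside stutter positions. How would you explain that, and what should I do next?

Let's begin with what a peak means: a labelled primer pair has made a product of a particular length. A man has one X chromosome, so we expect one allele at each ordinary locus, plus stutter. Many of our extras lie outside stutter positions and recur in both reactions, so we need additional template or a systematic artefact.

The shed makes chicken DNA an obvious candidate, and human qPCR wouldn't reveal how much is present. But birds are very distant from us, and annealing at 61–63°C discourages mismatched priming. A large excess might give a few stray products, often off-ladder. To explain this pattern, it would have to yield products that land in human allele bins at about twenty loci, which is very unlikely.

Could the instrument be doing it? Pull-up would sit directly beneath strong peaks in other colours, which we can check, and 1 ng with 29 cycles shouldn't usually cause it so widely. Sporadic drop-in wouldn't repeat. Clean blanks argue against contaminated reagents, although both duplicates would share anything introduced into this stain or its extract.

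So we should read this as a human mixture, with a major profile matching the worker and at least one minor contributor. Two extra alleles at a locus suggest a woman, though two or more men could also supply them. At the remaining loci, minor alleles may be shared with his, hidden in stutter or below 100 RFU.

Next we should re-extract another part of the stain, sample the adjacent floor, and run autosomal STRs for mixture interpretation. Y-STRs and the amelogenin balance will help distinguish a woman from additional men. We should compare elimination profiles from coworkers, collectors and laboratory staff, and report a mixture, remembering that the minor DNA need not have come from blood or arrived at the same time.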